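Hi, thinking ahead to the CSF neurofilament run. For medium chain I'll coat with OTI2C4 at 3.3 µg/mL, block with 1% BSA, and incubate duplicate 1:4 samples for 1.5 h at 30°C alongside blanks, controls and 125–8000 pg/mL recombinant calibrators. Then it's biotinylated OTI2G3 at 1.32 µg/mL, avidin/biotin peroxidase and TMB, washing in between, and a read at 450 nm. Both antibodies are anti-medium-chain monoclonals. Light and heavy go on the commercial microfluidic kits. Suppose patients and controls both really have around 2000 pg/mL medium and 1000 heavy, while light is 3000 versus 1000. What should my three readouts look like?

Let's follow the sample through. At 1:4, medium chain is 500 pg/mL, comfortably inside our calibrators.

Could the antibodies also catch its relatives? The chains share a related rod domain, but free light or heavy chain must bind both monoclonals to give signal. Patients have 2000 pg/mL extra light, so even a 10% false rise in medium needs about 10% cross-reactivity. That is a lot for a monoclonal sandwich, and 1% would add only 20 pg/mL to the difference. Heavy is equal between groups, so it can't separate them. Wells containing recombinant light or heavy alone would confirm this.

What else do our materials do? Plastic can adsorb protein, and 30°C could allow some degradation, but the incubation is short, the wells are BSA-blocked, and calibrators get the same treatment. Avidin could bind sample biotin, but we wash that away first, along with soluble material that might oxidise TMB. Background from BSA would show in the blanks. None of these is likely to create a group difference.

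So we expect medium near 2000 pg/mL in both groups after multiplying by four, heavy near 1000 in both, and light near 3000 in patients versus 1000 in controls. Only light should separate them.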